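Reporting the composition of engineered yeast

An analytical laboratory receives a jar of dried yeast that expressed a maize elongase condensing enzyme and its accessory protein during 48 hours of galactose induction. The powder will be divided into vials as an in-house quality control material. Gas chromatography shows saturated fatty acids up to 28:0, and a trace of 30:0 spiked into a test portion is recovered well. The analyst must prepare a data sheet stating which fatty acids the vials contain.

The sheet should list the measured acids and give 30:0 as not detected. Analyze portions from several vials across the filling sequence, quantify each acid against an internal standard with calibrated response factors, and express the results per gram of dry powder. Check that the vials agree, then state the means, their uncertainties and the detection limit for 30:0. The recovered spike shows that the procedure can find this acid when it is present.

A profile ending at 28:0 requires more caution when it is used to define what an accessory protein can do. Maize proteins that merely enlarge existing peaks after galactose induction may produce longer chains when expressed constitutively from GPD during three days of growth on glucose. A functional investigation would therefore include that regime before accepting a limit.

In this case, however, the sheet describes powder that has already been harvested. A culture grown differently would be a different material and would say nothing about the contents of these vials. Routine analysis is sufficient, and the values are issued under the lot number to which they apply.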